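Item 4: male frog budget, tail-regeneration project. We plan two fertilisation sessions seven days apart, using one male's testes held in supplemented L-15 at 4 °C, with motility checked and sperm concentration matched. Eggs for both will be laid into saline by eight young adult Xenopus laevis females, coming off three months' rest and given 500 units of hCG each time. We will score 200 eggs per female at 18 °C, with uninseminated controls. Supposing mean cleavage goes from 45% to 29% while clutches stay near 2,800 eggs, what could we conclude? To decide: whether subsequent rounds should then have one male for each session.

Between the two sessions the testes age by seven days, but the females change too. They enter the first session after three months' rest and the second only a week after ovulating. Attributing a fall in cleavage to sperm storage works when each session draws on comparably rested females, and that condition does not hold here.

A steady clutch of about 2,800 would show that the females can still release eggs in quantity. It would not show that those eggs mature normally, carry sound jelly coats or tolerate saline equally well. A second induction might yield perfectly good eggs, but the count cannot establish this. The sperm measurements have a similar limit. Matching concentration removes a difference in dose, and good motility excludes gross deterioration, yet swimming sperm may still have lost fertilising capacity.

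Other explanations are weaker. Temperature, hormone dose and collection method are the same on both days, and the uninseminated controls would expose spontaneous activation or fragmentation mistaken for cleavage. With 1,600 eggs per session, counting error is far smaller than sixteen percentage points, although the females are the proper replicates. Even a decline in all eight would fit either older sperm or poorer eggs.

A fall from 45% to 29% would therefore show only that the second session performed worse. If the eggs were responsible, doubling the males would cost animals and recover nothing. The causes can be separated by holding the eggs constant, and the clutches are large enough to allow it.

Budget for one additional male at the second session only. Divide each female's eggs between stored and fresh sperm, inseminating at the same time and concentration. If fresh sperm consistently restores cleavage towards 45%, adopt one male per session, accepting that a single comparison partly reflects differences between males. If both preparations give about 29%, keep one male and use rested females for the second session. If recovery is partial, make both changes. The fall alone should not change the standing male budget.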